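Whatever accompanies a target into an assay can interfere with detecting it, while clean standards carry on untroubled. DNA extracted from cat faeces, for example, can contain PCR inhibitors that conceal intestinal parasites. Washing the faeces beforehand with chloroform and methanol reduces the inhibition, and adding control DNA shows how much remains.

Alcohol markers in newborn stool pose a related difficulty. A solvent that recovers pure markers well from a cartridge brings off interfering material with real specimens, so analysts change the solvent and check it using spiked stool.

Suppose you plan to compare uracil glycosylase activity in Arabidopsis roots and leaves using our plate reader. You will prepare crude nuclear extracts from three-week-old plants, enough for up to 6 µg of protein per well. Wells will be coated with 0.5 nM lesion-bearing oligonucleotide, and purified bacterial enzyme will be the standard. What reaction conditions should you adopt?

Like those stool preparations, your extracts contain much besides the target, and can therefore suppress their own readings. The likely offenders are proteins that bind DNA. Mammalian extracts show weak excision that dwindles above roughly 0.5 µg per well, probably because the substrate becomes buried. Plants may do the same, making an active tissue appear inactive.

Here the first remedy is competition rather than cleanup. Begin with 1 µg/ml herring sperm DNA throughout, then titrate at 6 µg of extract to find the least that gives full activity without affecting standards. For your equivalent of the spiked specimen, add excess purified glycosylase after the extract and before alkali. Cleavage should equal that in wells never given extract. Finally, dilute each extract and compare tissues only where activity scales with protein.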